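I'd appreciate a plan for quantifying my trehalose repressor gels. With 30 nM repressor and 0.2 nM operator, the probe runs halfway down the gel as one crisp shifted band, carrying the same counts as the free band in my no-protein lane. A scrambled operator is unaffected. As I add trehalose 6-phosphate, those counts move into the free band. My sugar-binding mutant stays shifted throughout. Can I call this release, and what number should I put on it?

Yes, call it release. The reading is doubtful when some probe starts out precipitated, since a ligand that improves solubility can then free DNA without changing affinity. Your starting complex already contains all the input counts, leaving no insoluble DNA to recover.

Go ahead with replicate repressor titrations, with and without saturating trehalose 6-phosphate. Calculate fraction bound as one minus the ratio of free counts to input counts, and fit it against protein concentration to obtain each Kd. Report Kd with the sugar divided by Kd without it, with a confidence interval.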